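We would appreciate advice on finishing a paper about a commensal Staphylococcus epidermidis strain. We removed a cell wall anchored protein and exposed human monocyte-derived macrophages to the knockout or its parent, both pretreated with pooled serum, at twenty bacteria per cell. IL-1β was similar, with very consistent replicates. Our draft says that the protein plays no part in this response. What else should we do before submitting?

The number of bacteria added to a well does not fix the number that macrophages ingest. A knockout may be taken up more readily, especially after opsonization. If release tracks load, twice the uptake would conceal half the activity, however consistent your replicates. For now, you have shown similar release at equal opsonized input, and the protein's role is unresolved.

1. Put both strains, with and without serum pretreatment, into one experiment. Plate the inocula and check growth in your infection medium.
2. Centrifuge briefly to synchronize contact and incubate for about 30 minutes. Follow with about an hour of antibiotics shown to kill both strains.
3. Wash, lyse gently and count colony-forming units (CFU). This is your key missing measurement: percent uptake = 100 × intracellular CFU / inoculum CFU.
4. Maintain sister wells in antibiotics. At each later time, take IL-1β and CFU from the same well. Percent survival = 100 × later CFU / initial intracellular CFU.
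5. Confirm entry by staining bacteria in different colors before and after permeabilization. Internal organisms receive only the second stain, including recently killed ones that plating misses.
6. Repeat every strain and serum combination with cytochalasin D and vehicle, verifying the block by counts or staining.

Your interpretation rests on that last control, because external bacteria can trigger IL-1β and opsonization can lower it independently of load. Dependence on uptake varies between systems, so test it in yours.

If more knockout enters, release is equal, and blocking lowers release, a masked contribution is likely. Titrating the inocula and finding a deficit at matched loads would also support this. If a verified block changes nothing, do not invoke uptake. If entry, survival and cytokine all match, write “no detectable contribution at comparable intracellular load,” noting that redundant stimuli could still conceal activity.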